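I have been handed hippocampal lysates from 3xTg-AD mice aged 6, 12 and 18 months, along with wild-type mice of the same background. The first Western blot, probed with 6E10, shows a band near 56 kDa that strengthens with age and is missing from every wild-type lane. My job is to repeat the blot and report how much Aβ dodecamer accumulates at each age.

Before I call this Aβ, I need a mouse with human tau and no human APP. My wild-types lack every transgene, so they cannot tell me which one produces the band. Tau-only brain lysate can give a 6E10 band at about 55 kDa, possibly through cross-reaction, so my entire signal could be something other than Aβ. The age trend settles nothing because tau accumulates too.

I will request rTg4510 hippocampus, which shares the P301L mutation, and match age and extraction. It will run beside my samples, an APP-only line, wild-type and synthetic Aβ. One duplicate blot gets secondary alone, to reveal IgG heavy chain. Another gets a total human tau antibody, since a blank control only reassures me if it holds at least as much tau as my samples.

If the tau-only lane shows the band, I will leave mine out of the Aβ totals until it is identified. Subtraction would mislead because tau levels differ between lines. The evidence for cross-reaction is thin, so I will check by comparing tau immunodepletion with mock depletion.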